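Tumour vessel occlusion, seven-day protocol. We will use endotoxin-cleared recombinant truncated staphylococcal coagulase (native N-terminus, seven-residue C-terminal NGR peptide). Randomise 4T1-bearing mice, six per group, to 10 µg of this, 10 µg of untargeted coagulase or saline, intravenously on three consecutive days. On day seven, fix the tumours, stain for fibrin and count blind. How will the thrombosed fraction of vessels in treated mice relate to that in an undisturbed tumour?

I'll start with amounts. Ten micrograms of a roughly 40 kDa protein is 0.25 nmol, or about 0.25 µM in a millilitre of plasma, against roughly 1–2 µM prothrombin. Coagulase activates prothrombin by binding it and inserting its own N-terminus, which is preserved here, so partner protein won't run out. Mouse prothrombin is a less favourable partner than human, but each complex cleaves many fibrinogen molecules and largely escapes antithrombin.

Could targeting saturate? Accessible CD13 probably captures only a small part of the dose, so some systemic clotting is possible. However, saturation would cap local deposition without preventing it, and the untargeted arm will show how much NGR adds.

Timing concerns me more. Clots form in minutes to hours, while harvest comes four or five days after dosing. Small thrombi can lyse and new vessels can grow in that interval. Erasing the difference would require nearly all occlusions to disappear, which seems unlikely after three doses, particularly in vessels whose surrounding tissue has infarcted.

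I therefore expect a clearly higher thrombosed fraction with NGR-coagulase than in undisturbed tumours, represented by saline, with untargeted coagulase nearer baseline. That baseline won't be zero, so I would count only intraluminal plugs. Day seven may understate the peak.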